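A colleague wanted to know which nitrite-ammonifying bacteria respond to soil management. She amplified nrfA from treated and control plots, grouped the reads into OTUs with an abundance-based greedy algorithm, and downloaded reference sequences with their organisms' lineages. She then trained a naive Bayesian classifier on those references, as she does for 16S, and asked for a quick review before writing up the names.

The reference labels need changing. Clades of nrfA cut across phyla, so bootstrap votes scatter among unrelated taxa and many OTUs can stop at Bacteria. She should assign each reference copy to a clade on a protein tree, prefix every rank (`CladeX_Bacteria;CladeX_Phylum;` and so on through genus), and reclassify. Votes can then accumulate for a clade even when the phylum is uncertain. She should report the clade with the deepest supported taxon, checking accuracy on held-out references. I would also recluster with OptiClust at 97%, since greedy clustering can coarsen names and hide treatment differences.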